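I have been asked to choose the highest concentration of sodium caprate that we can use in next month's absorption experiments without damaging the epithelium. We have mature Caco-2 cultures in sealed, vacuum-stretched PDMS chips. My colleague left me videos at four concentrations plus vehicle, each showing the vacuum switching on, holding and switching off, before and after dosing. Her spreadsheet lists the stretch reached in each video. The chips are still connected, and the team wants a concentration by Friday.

An epithelium too soft to change how far PDMS stretches can still slow its recoil considerably, because it adds damping. Choosing from the spreadsheet could therefore pass a damaging dose. I need the frames after the vacuum switches off.

If venting was abrupt and there are at least ten frames per second for five seconds, I can convert channel width to strain and fit ε(t) = ε_rest + A·exp(−t/τ_c) after any instantaneous jump. This gives the retardation time, τ_c.

Then I'll trypsinize for about an hour, confirm that the cells are gone and refilm with identical pneumatics. That baseline captures the polymer and the venting lag. Mature tissue might take about 1.0 s against a bare 0.7 s, and damage should narrow the gap.

I'll recommend the highest concentration below any that lowers τ_c relative to vehicle by more than the scatter between releases and chips. Labs have had mixed results with this readout, so I must first confirm that our vehicle chips exceed their baselines, and reserve some chips for junction staining.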